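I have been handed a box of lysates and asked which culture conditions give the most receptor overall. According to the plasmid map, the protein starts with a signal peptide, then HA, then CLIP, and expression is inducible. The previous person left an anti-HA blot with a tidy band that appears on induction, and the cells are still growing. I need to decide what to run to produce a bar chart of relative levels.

I should blot with anti-SNAP/CLIP and plot (mature + immature) / loading signal, subtracting background first. That tidy band could be just the immature minority, since anti-HA can overlook mature, N-glycosylated receptor on such constructs even when denatured. To tell the forms apart, I will induce an extra dish in about 6 µM tunicamycin and see which slower anti-SNAP/CLIP band gives way to a faster one. The evidence is narrow and my construct may be unaffected, so I will try both antibodies on the same lysates, trusting anti-HA only if they agree.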